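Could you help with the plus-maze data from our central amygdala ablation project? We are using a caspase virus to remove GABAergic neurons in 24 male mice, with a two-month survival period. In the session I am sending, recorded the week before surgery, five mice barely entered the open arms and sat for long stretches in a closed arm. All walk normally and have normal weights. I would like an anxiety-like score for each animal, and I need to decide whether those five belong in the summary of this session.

Keep the five and score the session conventionally. The date settles it, because these mice had intact amygdalae when they ran the maze. Stillness becomes ambiguous after chronic loss of inhibitory neurons from the central amygdala or BNST, which can lead to epilepsy over a month or two. In such animals an unfamiliar maze may trigger seizures, and video-EEG during testing is needed to identify ictal and postictal pauses. That will matter for sessions after ablation, but a later lesion cannot have affected this one.

1. Define an arm entry as all four paws crossing into the arm, and check the tracking against the videos.
2. Calculate each score as 100 × open-arm time / (open-arm time + closed-arm time).
3. Report closed-arm entries and distance as measures of general activity.
4. Exclude animals only under your preset rules, such as tracking failure.
5. Plot all individual scores with the median and spread.

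Intact mice vary widely on this maze. Read the low scores as ordinary anxiety-like avoidance, taking each animal's activity into account.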